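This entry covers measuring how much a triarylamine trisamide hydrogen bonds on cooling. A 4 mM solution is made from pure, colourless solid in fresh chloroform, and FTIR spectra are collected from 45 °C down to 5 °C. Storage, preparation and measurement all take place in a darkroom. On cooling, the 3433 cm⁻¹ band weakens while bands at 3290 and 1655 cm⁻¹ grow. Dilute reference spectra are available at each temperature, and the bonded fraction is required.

Free N–H loss gives only an upper bound on bonding once light has oxidised a sample. A few percent of radical cations can then alter the spectra of many more molecules, producing bands near 3200 and 1566 cm⁻¹. This solution has stayed in darkness, so the ordinary calculation applies.

1. Subtract the solvent spectrum at each temperature and integrate the 3433 cm⁻¹ band. Its area, A, measures the N–H groups that remain free.

2. Obtain the integrated molar absorptivity, ε, from the fully dissociated reference at the same temperature, because band strength can vary with temperature.

3. Calculate α = 1 − A/(cℓε), with total molecular concentration c and path length ℓ. The missing absorbance represents bonding, consistent with the growing stack bands at 3290 and 1655 cm⁻¹.

4. Record the sample's age and cooling rate, because solutions at this concentration can be metastable and assemble on standing.

5. Report α directly as the estimated bonded fraction at each temperature. An unoxidised sample needs neither an upper bound nor a radical assay.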